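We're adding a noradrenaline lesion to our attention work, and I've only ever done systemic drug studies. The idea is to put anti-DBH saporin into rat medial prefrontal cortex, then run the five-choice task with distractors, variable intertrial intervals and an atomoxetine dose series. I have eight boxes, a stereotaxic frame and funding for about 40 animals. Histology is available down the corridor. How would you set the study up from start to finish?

I'd train first, lesion second, and keep testing short to limit reinnervation.

1. Pilot two or three doses in eight rats, bracketing a published intracortical dose. Check DBH staining at two weeks.
2. Train 32 rats to above 80% accuracy and below 20% omissions, allowing about three months.
3. Assign 16 per group, matched on performance, to toxin or control IgG-saporin.
4. Infuse bilaterally at about 0.1 µl/min, near AP +3.0, ML ±0.7 and DV -3.5 mm from skull, waiting five minutes before withdrawing. Practice with dye alongside an experienced surgeon first.
5. Allow two weeks, restore baseline, then test distractors and variable intervals between baseline days.
6. Give atomoxetine (vehicle, 0.3, 1 and 3 mg/kg intraperitoneally) 30 minutes beforehand, in a Latin square with three-day gaps.
7. Perfuse promptly and count DBH fibers blind, including neighboring cortex, plus locus coeruleus cells, because the toxin travels retrogradely.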